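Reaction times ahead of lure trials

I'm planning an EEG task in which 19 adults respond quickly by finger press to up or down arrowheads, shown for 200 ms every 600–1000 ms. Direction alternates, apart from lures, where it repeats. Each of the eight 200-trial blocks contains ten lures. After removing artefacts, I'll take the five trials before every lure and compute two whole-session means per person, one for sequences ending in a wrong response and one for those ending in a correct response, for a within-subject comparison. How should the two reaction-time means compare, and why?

Reaction times should be shorter before errors than before correct lure responses, probably by roughly a few tens of milliseconds.

Because 95% of trials alternate, people can drift into preparing the next press without checking the arrow. That makes ordinary responses fast, but when the direction repeats, the prepared press escapes before it can be stopped. Slower runs reflect more attention to the stimulus, so the lure is caught.

Could pooling the session simply compare early trials with late ones? To create this gap, errors would have to cluster in a substantially faster stretch. Fatigue usually adds errors while slowing responses, and practice on so simple a task levels off quickly, so pre-error speeding remains the expectation.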